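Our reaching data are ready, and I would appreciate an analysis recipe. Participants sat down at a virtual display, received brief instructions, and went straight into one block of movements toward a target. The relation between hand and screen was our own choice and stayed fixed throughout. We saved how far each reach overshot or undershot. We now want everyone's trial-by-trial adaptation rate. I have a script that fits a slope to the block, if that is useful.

Give your script only the settled part of each block. The opening reaches mostly show people working out your display. Because those misses are big and fall on the same side, they control the slope and make the rate too low, especially for anyone who started far off.

Locate the settled part separately for each participant. Estimate a bisquare robust mean of the ten final errors, and note its confidence interval width, 2·t(0.975, n−1) times the standard error for n reaches. Bring in earlier reaches one by one, recalculating until the block is exhausted. Select the stretch with the smallest width. Within it, run a robust regression, with an intercept, of next error minus current error on current error. The negative of the slope is the rate. Give its interval and the reaches used.

This rule has mostly simulation support and always picks something. Check that the chosen errors hover around zero without a trend, distrust brief stretches, and try a later start. Finally, compare against shuffled errors from that stretch, since pure independent noise also produces a rate near one.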